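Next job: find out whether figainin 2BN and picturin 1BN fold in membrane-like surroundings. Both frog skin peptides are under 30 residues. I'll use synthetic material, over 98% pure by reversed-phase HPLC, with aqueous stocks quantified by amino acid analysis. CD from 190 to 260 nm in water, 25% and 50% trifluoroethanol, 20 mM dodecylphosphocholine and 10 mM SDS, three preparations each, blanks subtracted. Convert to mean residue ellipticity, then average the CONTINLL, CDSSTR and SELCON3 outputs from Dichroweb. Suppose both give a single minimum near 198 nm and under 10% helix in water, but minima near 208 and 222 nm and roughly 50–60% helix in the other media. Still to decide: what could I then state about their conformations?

My first question is whether these algorithms suit such short peptides. Their reference sets consist largely of folded globular proteins, whereas these molecules probably fluctuate and have frayed ends, which weaken the helical signal per residue. Averaging three programs won't remove that shared bias, and the programs may also disagree. I'd allow roughly ten percentage points of uncertainty, but erasing the change would take forty or more. Besides, replacing a 198 nm minimum with minima at 208 and 222 nm shows helix formation without any fitting. Amino acid analysis also secures the concentrations on which the percentages depend.

I also wonder whether the media simply impose helicity. Trifluoroethanol does favour helices, so alone it would demonstrate only a propensity. However, both zwitterionic dodecylphosphocholine and anionic SDS give the same result, at concentrations where they should form micelles, so the folding isn't peculiar to one solvent or headgroup.

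I could therefore state that both peptides are largely disordered in water and become substantially alpha-helical, at an estimated 50–60%, in aqueous trifluoroethanol and membrane-mimicking micelles. That percentage is an average over residues and molecules, so it doesn't locate the helix or establish its orientation in a real bilayer.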